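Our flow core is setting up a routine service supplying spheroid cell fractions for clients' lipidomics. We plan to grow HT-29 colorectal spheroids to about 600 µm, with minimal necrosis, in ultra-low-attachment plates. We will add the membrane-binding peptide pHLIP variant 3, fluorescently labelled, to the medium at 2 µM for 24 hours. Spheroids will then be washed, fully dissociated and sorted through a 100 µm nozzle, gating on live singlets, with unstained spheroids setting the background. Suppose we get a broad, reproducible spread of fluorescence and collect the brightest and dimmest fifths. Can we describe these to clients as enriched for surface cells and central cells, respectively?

The proposed labels assume that brightness is set by access to the medium. That works for a dye given briefly and captured by the first cells it meets. Here, a peptide of only a few kilodaltons has 24 hours to travel 300 µm. Even at a hindered diffusion coefficient of 10 µm² per second, the characteristic time is a few hours. Binding will slow it, but exclusion from the centre cannot be assumed.

Surface and central cells also differ in their surroundings. A 600 µm spheroid accumulates acid internally, even with little necrosis, while its surface is bathed in buffered medium. pHLIP associates loosely with membranes at neutral pH and inserts across them when its acidic residues are protonated. Variant 3 is used precisely because it accumulates in acidic tissue. Inner cells may therefore retain more label, making the brightest fifth enriched for the interior, opposite to the proposed description. If penetration is limiting as well, the brightest cells could lie in an intermediate shell.

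The existing controls cannot distinguish these outcomes. Live-singlet gating removes dead cells and doublets, and unstained spheroids establish autofluorescence, but neither reports position. Washing and dissociation could further alter the signal through peptide release at neutral pH or proteolytic loss of the label. A broad, reproducible spread would be expected under any of these patterns. Because acidity and hypoxia alter lipid metabolism, clients could obtain convincing differences and assign them to the wrong region.

The fractions should not be described as surface and central on this basis, since there is a serious risk that the assignment is reversed. The service should instead use a short Hoechst 33342 pulse, which labels from the outside inward, and confirm the gradient in cryosections of identically stained spheroids before offering the bright and dim fractions under those names.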